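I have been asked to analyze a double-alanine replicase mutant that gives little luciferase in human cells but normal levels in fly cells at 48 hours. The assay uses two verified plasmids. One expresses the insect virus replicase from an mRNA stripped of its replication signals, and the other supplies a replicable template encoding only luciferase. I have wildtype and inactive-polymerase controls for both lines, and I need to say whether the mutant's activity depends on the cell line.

Could wildtype sequence have taken over in the fly cells? That can happen when a mutation sits on the RNA being copied, allowing revertants to arise and outgrow it. Here, the substitutions are encoded on a message that is not replicated. Errors in the amplified luciferase template cannot repair the enzyme, so I do not need to sequence recovered RNA.

I will subtract the inactive-polymerase background, express mutant activity relative to wildtype within each line, and compare those ratios, checking protein levels and each line's detection range as usual.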